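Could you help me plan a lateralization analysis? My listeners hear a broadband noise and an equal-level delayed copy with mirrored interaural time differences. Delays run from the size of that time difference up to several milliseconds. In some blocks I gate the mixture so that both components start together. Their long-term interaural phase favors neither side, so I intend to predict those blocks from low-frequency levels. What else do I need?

You need the levels at every frequency. Calling the delay D and the interaural difference T, compare 2|cos(πf(D+T))| on the leading side with 2|cos(πf(D−T))| on the lagging side. Predict the lag when D equals T, since all level differences then agree. Once they alternate with frequency f, predict the lead, even where 500–750 Hz strongly disagrees. Pilot the transition, because evidence across different values of T is thin.

Expect the lead to survive your gating. Each auditory band waxes and wanes throughout the overlap, with timing tending toward the lead while it waxes. Long-term phase averages this away, whereas listeners may give it extra weight.

Estimate that bias from Hilbert envelopes and phases in 0.2–1.5 kHz gammatone bands. Turn envelope slopes into z-scores over the overlap, multiply the left and right values of 1/(1+exp(−z)), and use these to weight histograms of momentary interaural delay across roughly 100 tokens.

Finally, add trials with independent noises and subtract those responses to estimate the overlap's contribution. Offer a two-image response, especially beyond about 4 ms.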